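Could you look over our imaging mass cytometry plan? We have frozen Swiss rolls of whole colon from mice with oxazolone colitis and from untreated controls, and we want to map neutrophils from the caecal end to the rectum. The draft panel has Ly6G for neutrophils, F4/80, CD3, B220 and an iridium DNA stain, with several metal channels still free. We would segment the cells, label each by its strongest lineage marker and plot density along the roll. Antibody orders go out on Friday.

Use two free channels for neutrophil elastase and E-cadherin. Absorptive cells of the distal mouse colon express abundant Ly6G even when uninflamed, while proximal epithelium expresses little or none. Your current rule could therefore draw a convincing neutrophil gradient in a healthy mouse. Metal detection avoids autofluorescence, but it still reports protein that is really there.

Subtracting the control map would also fail, because these colonocytes can expand with inflammation or disappear from ulcers. I would proceed as follows.

1. Validate the two new antibodies. Myeloperoxidase can replace elastase, although it also labels some monocytes. Do not depend on S100A8 or lipocalin-2 alone, as inflamed epithelium can produce both.
2. Run a pilot on untreated proximal, untreated distal and inflamed regions. The epithelial pattern rests on limited sequencing and frozen-section evidence, mainly from female BALB/c mice, so see how your clone and fixation behave.
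3. Acquire regions at the same distances from the anus in every roll. Otherwise, differences in position can pass for effects of disease.
4. Replace the strongest-marker rule with a sequence. Assign epithelial cells first, then call a remaining cell a neutrophil only if it carries elastase. This is the most important change to the analysis.
5. Confirm ring-shaped or lobed nuclei in a subset, using an adjacent section stained for elastase, E-cadherin and DAPI, where the resolution is better.
6. Review crypt abscesses and neutrophils between epithelial cells manually, since segmentation mixes signals from touching cells.
7. For each mouse and position, divide the neutrophil count by the length of muscularis mucosae. Swelling would dilute a density based on area.
8. Inspect the untreated distal maps, which should be almost empty of neutrophils. Ribbons of them along the surface or crypts suggest that colonocytes have slipped through. This counting scheme has not been benchmarked, so make that check before acquiring everything.

If you publish the Ly6G channel, state in the legend that the continuous distal band represents colonocytes.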